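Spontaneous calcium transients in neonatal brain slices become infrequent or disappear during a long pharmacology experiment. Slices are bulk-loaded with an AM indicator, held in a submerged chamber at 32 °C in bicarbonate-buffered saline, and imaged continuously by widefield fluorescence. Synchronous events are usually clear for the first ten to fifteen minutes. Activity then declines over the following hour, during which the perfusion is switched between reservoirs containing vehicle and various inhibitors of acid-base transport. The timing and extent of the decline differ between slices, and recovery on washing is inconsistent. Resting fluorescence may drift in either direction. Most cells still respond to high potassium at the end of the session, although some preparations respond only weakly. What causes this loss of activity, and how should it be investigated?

The likeliest cause is phototoxicity and bleaching from continuous illumination, followed by inadequate oxygenation or CO2 loss from reservoirs and tubing. The inhibitors may contribute, but are confounded with time. A potassium response shows only that cells can still depolarise.

Run drug-free slices for the full duration, comparing continuous imaging with brief sampling, ideally alongside a field electrode. If sampling preserves activity, reduce the light and image two minutes in every ten. If electrical bursts persist while optical events fade, suspect bleaching or dye loss. If both groups decline, perfuse at 4 to 6 ml/min, bubble every reservoir, and check chamber pH and temperature across switches. Should rundown persist, try lighter loading and 4 to 5 mM potassium.

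Once controls are stable, test one inhibitor per slice against time-matched vehicle. If S0859 is among them, check isoguvacine-evoked currents in tetrodotoxin at your dose, since it may also block the depolarising GABA-A responses that help drive neonatal events.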